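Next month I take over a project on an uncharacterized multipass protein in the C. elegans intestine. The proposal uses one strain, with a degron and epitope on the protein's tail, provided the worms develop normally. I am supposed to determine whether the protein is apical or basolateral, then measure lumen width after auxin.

The tag meant to destroy this protein is also my only view of its position. One putative Toxoplasma transporter appears misplaced with a degron despite healthy growth and a terminus that accepts small tags. That is unexplained and not established for worms, so I'll check mine.

I'll stain a small-epitope knock-in alongside untreated degron animals of the same stage, adding an apical marker and long exposures. If they diverge, I'll tentatively trust the small tag for polarity, and use the degron for lumen measurements once rescue and independent knockdown support it.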